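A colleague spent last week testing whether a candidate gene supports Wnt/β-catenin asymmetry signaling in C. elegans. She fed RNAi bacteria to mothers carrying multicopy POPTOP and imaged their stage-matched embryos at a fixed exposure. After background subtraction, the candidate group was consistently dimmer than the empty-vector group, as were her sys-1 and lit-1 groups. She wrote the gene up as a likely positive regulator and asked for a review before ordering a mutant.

Her reading is sound. The direction of a POPTOP change becomes misleading in the L4 uterus and spermatheca, where brightness can rise with nuclear POP-1. There, losing the activator LIT-1 increases the signal two- to threefold, so an activator can pass for an inhibitor unless POP-1 localization and cell fate are also examined.

She imaged embryos after maternal RNAi, however, and in that setting reducing lit-1 is expected to dim the reporter partly. Her own controls agree, since removing either known activator moved the signal downward. The reversal is absent from her assay, and she can interpret dimming in the ordinary way.

She should divide each background-subtracted intensity by the mean of the same day's empty-vector embryos, report the decrease with its variation across independent plates, and keep the description "likely positive regulator." Ordering the mutant is the right next step for confirming that the RNAi effect is specific. Experience with this reporter differs between labs, so she should keep checking the direction of her lit-1 control, particularly if she changes stage or tissue.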